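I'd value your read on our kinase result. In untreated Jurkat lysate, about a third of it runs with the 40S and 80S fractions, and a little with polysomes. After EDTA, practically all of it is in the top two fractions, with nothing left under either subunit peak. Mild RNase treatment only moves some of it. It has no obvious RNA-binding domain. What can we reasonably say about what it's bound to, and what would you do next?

My best bet is that the kinase binds the 40S subunit or an initiation complex on it. For now, you can say that about a third cosediments with ribosomal particles in an EDTA-sensitive manner, which doesn't yet establish direct binding.

Its absence from the EDTA subunits doesn't exclude 40S binding. EDTA unfolds subunits and strips many associated factors, and can send even a true 40S protein such as RPS10 to the top of the gradient. It could also disturb the kinase's own magnesium-dependent nucleotide binding. The weak polysome signal suggests a preference for initiating or idle ribosomes. The main alternative is an mRNP or unrelated complex of similar size. Mild RNase leaves ribosomes largely intact, so partial movement could reflect either an mRNA-dependent subpopulation or incomplete digestion. Lacking an RNA-binding domain tells you little, since it could bind through a protein.

I'd first immunoprecipitate the kinase from the 40S and 80S fractions separately, keeping 5 mM magnesium and about 100 mM KCl, with IgG or knockout controls. Probe for RPS6, RPLP0, eIF3b and PABP, and measure 18S and 28S rRNA. Recovering 40S components with eIF3 favours an initiation complex, both subunits supports 80S binding, and PABP without rRNA points to an mRNP. If the interaction doesn't survive washing, try crosslinking cells with 0.1% formaldehyde for 10 minutes.

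Alongside that, I'd move the ribosomes without chelation. Treat cells with harringtonine at 2 µg/mL for 10 to 20 minutes to accumulate initiating 80S, and separately with puromycin at 100 µg/mL for 20 minutes to generate vacant ribosomes. Preferential recruitment to either enlarged 80S peak would suggest which state it binds. Keep phosphatase inhibitors in the lysates, since these drugs can change signalling and therefore binding. Repeat the RNase treatment as a titration too, confirming polysome collapse on the trace.

If those results point to the ribosome, test whether purified kinase pellets with salt-washed 40S or 80S, including a kinase-only control. Binding would support a direct contact, while failure would make mass spectrometry of the immunoprecipitate the best way to find a bridging partner.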